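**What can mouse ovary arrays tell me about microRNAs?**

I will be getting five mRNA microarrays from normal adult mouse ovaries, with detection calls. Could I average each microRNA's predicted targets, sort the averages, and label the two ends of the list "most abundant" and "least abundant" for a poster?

**Best answer:** In mouse tissue microarrays, only one end of that list tracks abundance. Outside heart, microRNAs with lowered targets are more abundant on average. Those whose targets are raised relative to all predicted targets are not detectably scarcer than those with unshifted targets, so your second label would be unsupported.

To use the informative end, take genes called present and TargetScan's conserved seed predictions. Merge microRNAs sharing a seed, the stretch that recognizes targets, and keep families with over 50 expressed targets. Against all expressed predicted targets, test each family's log signals for lowering with one-sided Wilcoxon rank sum and Welch t-tests, passing at p < 0.1. Also divide its number of targets below the background median by the number above, and pass about as many top ratios as pass the tests. Keep families with at least two passes.

Agreement with real expression is modest, so confirm any you highlight by RT-PCR. Title the poster panel "Candidate active families" and drop the "least abundant" list.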